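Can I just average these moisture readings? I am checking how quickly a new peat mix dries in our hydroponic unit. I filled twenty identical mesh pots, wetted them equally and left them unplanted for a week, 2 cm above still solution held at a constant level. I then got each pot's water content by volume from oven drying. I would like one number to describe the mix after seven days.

Yes, report the mean with its standard deviation. Averaging becomes misleading in this sort of unit when plants send roots down into the liquid. Three or more wet roots stuck together can act as a wick, keeping some pots above 70% water while others dry out. Your pots are unplanted, so nothing bridges the air space, and still solution will not splash them. Treat all twenty as ordinary replicates of drying peat, and give the pot size, gap and room conditions alongside your seven-day figure.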